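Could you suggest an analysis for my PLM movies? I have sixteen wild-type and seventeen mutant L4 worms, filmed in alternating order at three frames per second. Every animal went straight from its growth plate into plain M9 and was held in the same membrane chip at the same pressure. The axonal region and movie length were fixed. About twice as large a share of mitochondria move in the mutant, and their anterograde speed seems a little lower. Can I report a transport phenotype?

Yes, if the ordinary comparison supports it. More movers with slower anterograde runs would be suspicious if only the mutants had received levamisole, since 3 mM roughly doubles the moving fraction while reducing that speed. Your animals were all in plain M9 under identical restraint, so that explanation is absent and you need no extra immobilization controls.

1. Score the movies blind to genotype with one rule, such as displacement of at least 0.6 μm over five frames. Make the routine checks that jitter falls below this and that faint mitochondria are visible in both strains.

2. For each worm, divide the number moving by the total, and calculate mean speed in each direction.

3. Compare genotypes with Welch's t test, or a rank test if the distributions call for it. Treat the animal as the replicate and correct for testing several measures.

4. Plot every animal and give the differences with confidence intervals.

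If the increase holds, report that the mutant has a higher moving fraction in L4 PLM neurons. Claim slower transport only if the speed comparison supports it too.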